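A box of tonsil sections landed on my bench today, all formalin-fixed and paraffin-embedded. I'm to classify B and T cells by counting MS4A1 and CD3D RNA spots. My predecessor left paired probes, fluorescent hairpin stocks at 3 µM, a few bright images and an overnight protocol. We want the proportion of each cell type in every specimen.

I should start with 6 nM of each hairpin and leave the amplification overnight. The usual 60 nM can add target-independent spots, probably through sticking or spontaneous polymerization, and I'd be counting them toward cell identity. Stopping early would also fade the real spots against the fixed tissue's glow.

For 500 µL, I need 6 × 500 ÷ 3,000 = 1 µL of each stock. Each gets its own tube for 90 seconds at 95 °C and half an hour cooling in the dark. Then I'll combine them in buffer and give each slide 100 µL for 12 to 16 hours, dark and at room temperature.

The evidence for this dilution is thin, so my first run will cover 6, 20 and 60 nM on consecutive sections, with matching probe-free slides and one without hairpins. I'll keep the weakest mix that preserves detection in follicles and T zones.

For scoring, I'll remove autofluorescent cells, expand the nuclear outlines slightly, and check upper-tail count cutoffs by eye. Few cells should qualify as both B and T.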